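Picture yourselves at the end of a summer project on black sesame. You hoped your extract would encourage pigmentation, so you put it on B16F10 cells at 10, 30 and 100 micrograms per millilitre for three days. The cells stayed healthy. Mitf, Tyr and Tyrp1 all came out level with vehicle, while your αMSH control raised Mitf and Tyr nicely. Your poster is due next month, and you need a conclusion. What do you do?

Run the extract again, together with a dose of αMSH too small to do anything by itself. In skin, melanocytes get that hormone from keratinocytes, and your dish has no keratinocytes. If sesame works by turning up their signal, you gave it nothing to turn up. And your lovely control? It supplied its own signal, so it would have worked either way.

Choosing the small dose is the step to get right. Titrate αMSH from 0.02 to 20 nM in your own assay, and take the highest dose at which transcripts, tyrosinase activity and melanin remain at baseline. Start by guessing 0.2 nM. We call that priming. Don't be generous, because fully stimulated cells may have no room to respond further.

Now lay out vehicle, priming alone, 20 nM αMSH, and each sesame dose with and without priming, all with equal solvent. Add extract and hormone together in phenol red-free medium, and collect RNA at 72 hours. Look at your controls first. If priming alone has moved, lower it and repeat. The 20 nM wells should show more Mitf and Tyr, though Tyrp1 may stay put.

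For fold change, use 2^(−ΔΔCt), comparing primed sesame with priming alone and unprimed sesame with vehicle. To ask whether the effect depends on priming, test the interaction in a two-way ANOVA on ΔCt.

If you see a dose response, confirm it in primed cells. Read L-DOPA oxidation at 475 nm and both cellular and secreted melanin at 405 nm, subtract extract blanks, and divide by protein. An extract that works only when primed is a potentiator. You could also supply the signals through keratinocyte co-culture, although that may be less sensitive.

The evidence here is slim, so I can't tell you how often a negative turns positive, and a hit proves nothing about human skin. Until you have tried it, your poster should say "no induction alone, potentiation untested".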